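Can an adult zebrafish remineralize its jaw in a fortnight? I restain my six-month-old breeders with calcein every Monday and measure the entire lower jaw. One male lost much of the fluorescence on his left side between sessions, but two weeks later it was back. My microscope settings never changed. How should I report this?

Suspect shed skin before reporting bone loss. Calcein also labels the dead, keratinized tips of the jaw's breeding tubercles. When these come off, often after spawning, their signal disappears within a day and returns in roughly 7–14 days, though that timing rests on limited observation.

Look for cones on his jaw in side view. Then remeasure, either masking the epidermis in confocal stacks before projection, or excluding from all widefield images every spot that ever carried tubercles, plus its halo. Subtracting a baseline will not help. Interpret only the changes that remain.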